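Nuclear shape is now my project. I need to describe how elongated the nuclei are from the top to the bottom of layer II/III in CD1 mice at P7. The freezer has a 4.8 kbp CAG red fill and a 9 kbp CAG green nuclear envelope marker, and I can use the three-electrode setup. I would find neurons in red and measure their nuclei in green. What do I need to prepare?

Most people would calculate an equimolar mix and trust the shared promoter to put both colors in the same cells. That would bias my sample. In this system the larger plasmid labels later-born, superficial neurons, while the smaller labels those and deeper ones too. I should expect red-only cells to lie about 30–40 μm deeper on average than cells with both colors. The groups overlap heavily, so a section could look fine while I was preferentially losing the deeper nuclei I am supposed to measure.

The main job, then, is cloning. Matching sizes largely prevents the separation, and I can add about 4.2 kbp of noncoding DNA to the fill, outside its expression cassette. Leaving the sizes unequal would make sense if I wanted staggered labels, but I need both in each cell.

I don't have to settle the mechanism. Small DNA might move farther through tissue, or large DNA might enter or express less well, and matching works either way.

Once I have the construct, I will keep both preps on ice and look at them uncut on a gel. With equal lengths, equal masses give equal molarity, so 2 μg/μL each makes a 4 μg/μL mix. I will inject the lateral ventricle at E14.5, set the two negative electrodes on either side of the head, and hold the positive over the target cortex. The train is six pulses of 50 ms at 35 V, spaced 1 s apart. Concentration and field strength both influence separation, so those stay the same for every litter.

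At P7 I will record depth and nuclear elongation, comparing upper and lower cells within each brain. This week I will start building the 9 kbp fill, and I will order timed matings when it is ready.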